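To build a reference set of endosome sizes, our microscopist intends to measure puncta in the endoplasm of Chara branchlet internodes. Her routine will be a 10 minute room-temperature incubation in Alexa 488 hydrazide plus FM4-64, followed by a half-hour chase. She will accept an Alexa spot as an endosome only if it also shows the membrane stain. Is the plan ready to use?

The incubation needs changing, because her acceptance rule would discard more than two of every five Alexa-containing endosomes. That many show no detectable FM4-64 after a brief warm pulse in these cells, and this alone is no reason to treat them as a different kind of compartment.

With the following schedule, upwards of nine in ten will qualify. She should keep the internodes on ice for 45 minutes in a mixture of 2 mM Alexa 488 hydrazide and 10 µM FM4-64, wash them, and take her measurements after about 40 minutes at room temperature.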